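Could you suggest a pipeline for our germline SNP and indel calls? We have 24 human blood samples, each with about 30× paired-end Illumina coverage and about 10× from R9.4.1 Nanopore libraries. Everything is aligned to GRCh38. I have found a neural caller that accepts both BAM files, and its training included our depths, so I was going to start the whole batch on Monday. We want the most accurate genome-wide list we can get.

I would start Monday's batch with only the Illumina files. At 30×, they already resolve most sites. Your sparse Nanopore reads would contribute weak candidates and contradictory indel lengths in homopolymers and short tandem repeats, which can roughly triple the error. Training on your coverage mix does not prevent this.

Groups differ in what they find, and caller and chemistry matter, so test that choice beforehand.

1. Confirm the aligned depth for each platform.
2. Downsample a truth genome excluded from training to those depths.
3. Produce Illumina, Nanopore and joint callsets, and make the better single-platform set your baseline.
4. Score SNPs and indels separately, across the genome and within homopolymers, tandem repeats and duplications.
5. Calculate (1 − joint F1)/(1 − baseline F1). Switch to joint calling only if this falls below one for the variants you need.

If SNPs or duplicated genes later become your priority, bring the Nanopore coverage to about 30× and test again. Even then, I would expect Illumina alone to give better indels genome-wide.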